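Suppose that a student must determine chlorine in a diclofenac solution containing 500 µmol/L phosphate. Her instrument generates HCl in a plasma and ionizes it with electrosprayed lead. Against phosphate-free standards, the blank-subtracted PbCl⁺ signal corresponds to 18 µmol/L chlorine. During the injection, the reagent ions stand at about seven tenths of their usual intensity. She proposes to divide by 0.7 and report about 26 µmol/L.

**Why is her answer probably high?**

Phosphate depletes lead's original reagent ions about three times as much as it suppresses PbCl⁺, probably because the resulting PbH₂PO₄⁺ also ionizes HCl.

**What should she divide by?**

She should measure one chlorine standard with and without matching phosphate and use that response ratio. A ratio near 0.9 would give 20 µmol/L. Evidence comes only from model solutions, so she should verify spike recovery.

**What could have predicted this tolerance?**

Lead's first aqueous chloride formation constant has log K above 1 and exceeds its nitrate constant, suggesting gas-phase chloride selectivity.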